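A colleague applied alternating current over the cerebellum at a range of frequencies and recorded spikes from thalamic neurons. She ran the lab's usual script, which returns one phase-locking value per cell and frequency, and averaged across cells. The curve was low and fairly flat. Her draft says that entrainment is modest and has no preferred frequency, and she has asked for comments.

Most people would start with that score, but it can hide a tuning peak. At the most effective frequencies, thalamic cells often fire at two phases 180° apart, whose vectors cancel even when timing is precise. She should inspect every cell's phase histogram at every frequency and compute both |mean(exp(iθ))| and |mean(exp(2iθ))| from its N spike phases θ. Doubling makes opposite peaks coincide. A cell counts as responsive if the larger score clears a cutoff, conservatively 4.2/√N. Her conclusion should wait until she has plotted both curves.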